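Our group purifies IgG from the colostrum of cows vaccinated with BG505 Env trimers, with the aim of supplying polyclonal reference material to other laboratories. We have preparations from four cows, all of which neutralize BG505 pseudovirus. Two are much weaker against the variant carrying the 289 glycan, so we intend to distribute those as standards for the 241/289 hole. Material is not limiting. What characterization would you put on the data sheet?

Reduced neutralization of the 289 knock-in, P291S, can come from antibodies to either the hole or the adjoining C3/V4 surface. Labeling your material from that result could pass a wrong assignment to every recipient. This overlap is known from limited guinea pig evidence, so determine directly what your cattle made.

1. Keep the four preparations separate and titrate each against a full panel in one run. Use the parent, S241N alone, P291S alone and T465N alone. Add viruses individually lacking glycan 339, 363 or 392, and viruses altered at 357–360 or 396. This is the most valuable part of the work.
2. Include an established hole monoclonal, which should retain activity on most C3/V4 mutants. Use a broadly neutralizing antibody to reveal any virus that has become generally easier or harder to neutralize.
3. Since you have purified IgG, report retained activity as 100 × parent IC50 / mutant IC50. Consider less than 50% a reduction, and demand a larger drop if replicate variation approaches twofold.
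4. Base the description on all the results together. A reduction with S241N and little effect from C3/V4 changes supports the hole. Reductions at 357–360 or 396 justify only "C3-region." Combined with a need for glycans 339/392 and tolerance of S241N, they support guinea pig-type C3/V4. Combined with T465N sensitivity and tolerance of the 241 and 289 knock-ins, they support C3/465. State that T465N has not been validated for telling those two apart.
5. Allow for mixtures. If both S241N and C3/V4 changes reduce activity, list each component. If only P291S does, say that the epitope is undetermined.
6. Confirm any glycan requirement by changing the asparagine and the serine or threonine in separate mutants, both of which should escape. Compare negative-stain Fab–trimer footprints with reference antibodies before release, because S241N can also obstruct fusion-peptide antibodies, and some C3/V4-region antibodies depend little on glycans 339/392.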